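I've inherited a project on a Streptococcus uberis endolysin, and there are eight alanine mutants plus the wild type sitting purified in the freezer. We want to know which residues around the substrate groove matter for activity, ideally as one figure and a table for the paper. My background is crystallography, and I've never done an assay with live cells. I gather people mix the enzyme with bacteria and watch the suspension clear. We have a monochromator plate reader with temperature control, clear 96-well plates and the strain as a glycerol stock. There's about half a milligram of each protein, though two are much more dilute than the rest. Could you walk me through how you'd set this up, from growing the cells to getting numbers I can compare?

I'd use that turbidity reduction assay and compare clearing curves at equal molar enzyme concentration. You have plenty of protein.

- Streak onto blood agar, grow a colony overnight in brain heart infusion at 37 °C without shaking, then dilute 1:50 and grow to OD600 0.5. Check local containment rules, usually level 2.
- Wash twice in 20 mM HEPES, 150 mM NaCl, 1 mM CaCl2, pH 7.4. Resuspend so that 100 µL cells plus 100 µL buffer reads about 0.8 in your plate.
- Remeasure the proteins and dilute them to one working concentration, matching storage buffer carryover so the dilute two aren't disadvantaged.
- Titrate wild type twofold from 1 µM and choose a dose where rate is still proportional to concentration.
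- Add 100 µL cells to 100 µL enzyme with a multichannel, avoiding bubbles, and seal. Immediately read OD600 every 30 seconds for at least three hours at 37 °C, shaking briefly between reads. Impaired mutants can sit flat for an hour before clearing, so shorten later runs only once you've seen the slowest finish.

Run triplicate wells on three independent cultures, with wild type and buffer controls on every plate, because susceptibility varies daily. Take the steepest linear slope, subtract the buffer slope and express it as a percentage of wild type. Also record any lag, the time where that steepest line crosses the starting OD. Retest apparently dead mutants at tenfold higher concentration.

For the figure, show clearing curves beside the groove coloured by activity. Tabulate relative rates and lags separately with standard deviations, plus melting temperatures to exclude misfolding.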